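A drug does little to a cysteine mutant of the enzyme AMPK, so the mutant must be broken. That hasty reading is wrong. Made in bacteria, the mutant lacks a self-added phosphate that steadies the drug pocket, possibly because oxidation of the cysteine normally triggers its addition. The enzyme itself still works.

What I take from this is that a targeted change can quietly withdraw support from some other property, and the assay reports both losses as one.

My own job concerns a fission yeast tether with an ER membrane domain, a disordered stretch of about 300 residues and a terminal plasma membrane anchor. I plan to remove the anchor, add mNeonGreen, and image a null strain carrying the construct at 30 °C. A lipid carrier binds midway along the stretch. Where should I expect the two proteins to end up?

The anchor is my cysteine, and the good behaviour of that long stretch could be my missing phosphate. The resemblance is only in the logic. Still, if I lose both, any lipid defect will make tethering look more important than it is.

I can't derive the outcome, but budding yeast Ist2 gives me a warning. Cut off its plasma-membrane-binding end and the tagged protein can mislocalize in apparent aggregates, native promoter notwithstanding. Supplying another anchor rescues it, so its tail seems to need holding at each end. Findings vary among labs, and I can only suspect the same here.

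So I won't count on an even ER signal. I'll image several transformants with an ER marker, alongside full-length and re-anchored versions, and follow the carrier separately. A nuclear ring without stray spots would support clean release. Otherwise I'll try the untested route of putting only the carrier's binding region on another ER protein, spaced about 40 residues from the membrane.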